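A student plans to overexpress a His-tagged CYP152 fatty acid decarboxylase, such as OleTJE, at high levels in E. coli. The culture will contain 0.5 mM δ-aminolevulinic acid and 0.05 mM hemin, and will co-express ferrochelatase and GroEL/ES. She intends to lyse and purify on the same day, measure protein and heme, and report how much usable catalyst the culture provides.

**1. How does a culture like this give rise to the protein and heme readings?**

The cells make the polypeptide and must also supply its heme. Under strong overexpression that supply falls short, even with her supplements. Same-day purification therefore gives enzyme of which only about half carries heme. The tag captures loaded and empty molecules alike, and a protein assay counts both.

**2. What should she do to obtain more loaded enzyme?**

She should keep the supplements and incubate the clarified lysate for 16 hours with 0.02 mg hemin per mg total protein before purifying. A lysate containing 500 mg of protein needs 10 mg. This raises occupancy to about three quarters and the yield of heme-bound enzyme about 1.5-fold.

One workable route starts with lysis in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0. She centrifuges, adds 0.1% (v/v) polyethylenimine to the supernatant, centrifuges again and measures total protein. For the incubation, she can try adding hemin dropwise from a fresh solution in dilute NaOH, rechecking the pH and mixing in darkness at 4 °C. She then spins out precipitate, loads Ni-NTA, washes with 50 mM imidazole and elutes with 250 mM. Gel filtration into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5, finishes the preparation. These columns can also remove surplus hemin.

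**3. What can her report claim?**

She can state moles of heme per mole of enzyme, measured by pyridine hemochromagen and Bradford assays, and say that the added hemin probably filled empty pockets. Writing that every bound heme is a working active site would go too far. Treated enzyme is active, but the assay would count misbound heme too. Nor could she give a cause for the remaining empty quarter, which a second treatment after purification does not fill. She should treat the lysate once and report activity per heme beside occupancy.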